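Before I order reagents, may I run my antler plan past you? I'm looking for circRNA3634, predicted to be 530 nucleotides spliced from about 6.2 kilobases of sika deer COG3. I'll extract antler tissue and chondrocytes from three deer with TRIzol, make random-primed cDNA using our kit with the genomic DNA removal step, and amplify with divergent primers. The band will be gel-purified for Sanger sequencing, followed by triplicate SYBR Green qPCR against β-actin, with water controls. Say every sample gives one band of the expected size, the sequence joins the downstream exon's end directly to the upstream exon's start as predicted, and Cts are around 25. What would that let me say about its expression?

Divergent primers give a product whenever a template places their sites facing each other, and SYBR Green reports any double-stranded product. The question is therefore what could produce this exact junction if no circle were present.

Residual genomic DNA is one candidate, and water controls would not reveal it. On the normal COG3 locus, however, the primers point away from each other. Mispriming would not give a single band of the predicted size with the predicted sequence, and a genomic duplication would ordinarily retain introns between the exons. The DNA would need to carry a precise, already spliced junction in all three deer, then survive both TRIzol separation and DNA removal in amounts sufficient for a Ct of 25. That is very unlikely, and a reaction without reverse transcriptase would confirm it cheaply.

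A linear RNA could also supply the junction, through trans-splicing or transcription of duplicated exons, or reverse transcriptase could create it by switching templates. Switching tends to occur at short repeats and would rarely give one reproducible product exactly at the splice sites. The linear RNA alternatives are not excluded, but are much less common than back-splicing. Without the circle, the likeliest outcome would be no band, or late, inconsistent products with the wrong sequence.

These results would support saying that the predicted circRNA3634 back-splice junction is expressed, at a readily detectable level, in antler tissue and chondrocytes from all three deer, with a circle as by far the likeliest source. Normalising to β-actin gives relative abundance, provided primer efficiencies are suitable, but not copy number or function. RNase R is worth adding to the order, with linear COG3 as the comparison, to support circularity directly. Confirming the full 530 nucleotides would require sequencing around the whole circle.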